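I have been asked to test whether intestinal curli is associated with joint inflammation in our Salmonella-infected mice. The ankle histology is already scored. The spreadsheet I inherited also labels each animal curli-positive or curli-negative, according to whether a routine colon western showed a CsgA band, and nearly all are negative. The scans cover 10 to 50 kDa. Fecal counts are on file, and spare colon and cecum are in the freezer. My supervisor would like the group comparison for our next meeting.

The usual course would be to accept the labels and compare joint scores, but those labels may only record which samples happened to dissolve. Routine curli preparations use a single formic acid exposure, after which fibers in gut tissue can remain entirely in the well. These cropped scans cannot show that. With positive mice filed as negative, my comparison could hide an association or give a misleading one, so I have to redo the calls first.

1. I will powder both organs under liquid nitrogen and boil 50 mg of each in 500 µL of SDS sample buffer for 10 minutes. After 5 minutes at 25,000 × g, each pellet gets washed twice in 500 µL of water.
2. Working in the hood, I will suspend it in 500 µL of 90% formic acid. The whole suspension then spends 1 hour at −80°C and 24 hours on the acid-compatible lyophilizer.
3. I will repeat that with new acid until three cycles are complete. This is the essential change, and it costs just over three days.
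4. The residue goes into 50 µL of 1× SDS sample buffer. Following a 2-minute spin at 25,000 × g, I will immediately run 20 µL of unboiled supernatant on a 5% stacking, 12% resolving gel.
5. I will transfer and image everything from the wells down, checking for the 15–17 kDa monomer and its dimer against acid-treated purified curli. Uncolonized tissue, and curli-mutant tissue if available, will go through the same steps to test specificity.

Any mouse with specific signal only in the well stays unclassified pending more cycles. Blank lanes become "not detected" and get read against fecal counts, since light colonization could explain them.

The procedure has only slim, qualitative support and may not give complete release. I will therefore compare joint scores by detection status, accounting for bacterial load, and avoid treating band intensity as a dose.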